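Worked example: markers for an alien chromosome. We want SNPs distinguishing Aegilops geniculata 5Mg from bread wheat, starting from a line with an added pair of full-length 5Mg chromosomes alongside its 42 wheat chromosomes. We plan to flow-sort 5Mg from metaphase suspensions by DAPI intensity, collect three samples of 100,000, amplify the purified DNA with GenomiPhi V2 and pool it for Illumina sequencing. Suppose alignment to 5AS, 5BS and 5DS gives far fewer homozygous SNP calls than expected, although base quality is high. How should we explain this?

Let's ask what each step does to this material. DAPI reports DNA content, with some preference for AT-rich sequence, but it cannot tell which species a chromosome came from. Sorting therefore works only if our target stands apart in brightness. A single-arm telosome would, being much smaller than any intact wheat chromosome. Our full-length 5Mg, however, should fall within or very near the wheat size range, where most chromosomes already merge into composite peaks. It makes up only two of 44 chromosomes, and sharing a gate with just three to six wheat types would leave it at roughly 15 to 25% of the sample.

GenomiPhi then amplifies whatever we collected. It also produces uneven coverage and some chimeras, but 100,000 chromosomes supply tens of nanograms or more, and pooling three reactions smooths random dropout. That should cost us some sites without causing a wholesale shortage. Base quality offers no reassurance about purity, because wheat DNA sequences just as cleanly.

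At alignment, contamination hurts us twice. Unrelated wheat chromosomes consume reads, pushing true 5Mg sites below our depth threshold. Any co-sorted group 5 chromosomes, most plausibly the smaller 5D, also contribute wheat alleles at the very positions we want, so real differences look heterozygous and fail the homozygous filter. Our short-arm references exclude long-arm SNPs too, but that only explains the shortfall if our expectation covered the whole chromosome.

The likeliest explanation is therefore a mixed sort dominated by wheat, and we should not infer that 5Mg is unusually similar to wheat. We can confirm this by in situ hybridisation on sorted chromosomes and by mapping reads to the whole wheat genome, looking for heavily covered wheat chromosomes and mixed alleles. Then we should sort from a 5MgS ditelosomic addition line, or try adding fluorescent GAA labelling to resolve intact 5Mg, checking purity before amplification.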